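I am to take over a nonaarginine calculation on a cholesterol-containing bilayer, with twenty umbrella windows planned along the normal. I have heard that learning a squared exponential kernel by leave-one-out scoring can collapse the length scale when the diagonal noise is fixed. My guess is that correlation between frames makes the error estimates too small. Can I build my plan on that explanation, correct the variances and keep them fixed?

Most people would first try block averaging with longer blocks. That addresses correlation between frames, but it would stake my profile on one possible cause. Underestimated or correlated sampling error could be responsible, yet the likely explanation is model mismatch, with the kernel bending to fit residuals that sampling variances never cover. Better block averages would not account for that. The collapse itself is real in this setup and costs about a factor of six in profile error.

I don't have to identify the cause, because inferring the noise fixes the problem either way. I'll assign σf to the histogram values and σd to the forces, then try broad log-scale priors on both and on the kernel's length and amplitude. With window offsets marginalized, I'll sample the leave-one-out score plus log priors using four No-U-Turn chains, check convergence and inspect the length scale against my spacing.

I expect the inferred noise to exceed the simulation estimates, though that won't tell me which explanation is right. I will base the plan on sampling all four parameters and averaging the profiles.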